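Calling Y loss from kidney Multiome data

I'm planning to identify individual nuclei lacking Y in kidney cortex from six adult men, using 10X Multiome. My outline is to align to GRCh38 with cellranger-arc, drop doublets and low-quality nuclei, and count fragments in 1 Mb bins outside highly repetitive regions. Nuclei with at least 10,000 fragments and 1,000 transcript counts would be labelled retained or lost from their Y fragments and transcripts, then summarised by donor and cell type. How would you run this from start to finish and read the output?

Your outline should work: call loss where both ATAC and RNA show Y at background in an otherwise good nucleus.

Run cellranger-arc per donor, remove doublets and poor nuclei, correct ambient RNA, apply your thresholds and annotate cell types. Sum fragments across male-specific Y bins, excluding pseudoautosomal regions, and sum transcripts from genes such as UTY, USP9Y, DDX3Y, KDM5D and RPS4Y1. Normalise each to its nucleus's total and plot one against the other. Expect a main retained population and, where loss occurs, a group near zero on both axes. Separate them with a depth-aware count mixture model, leaving discordant nuclei uncalled.

Report the lost fraction by donor and cell type with confidence intervals, treating the six men as your replicates. Real loss should persist among the most deeply sequenced nuclei.

Could X reads misassigned to Y hide a loss? They would have to approach the true Y signal, roughly ten to a few tens of fragments at your minimum depth. Reads that fit X and Y equally well get low mapping quality and are already excluded from the counts, while those Y genes are distinguishable from their X partners. An occasional stray read will therefore leave a lost nucleus in the near-zero group. The same depth makes it unlikely that a retained nucleus lacks Y in both measurements by chance, so you can read joint absence as Y loss.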